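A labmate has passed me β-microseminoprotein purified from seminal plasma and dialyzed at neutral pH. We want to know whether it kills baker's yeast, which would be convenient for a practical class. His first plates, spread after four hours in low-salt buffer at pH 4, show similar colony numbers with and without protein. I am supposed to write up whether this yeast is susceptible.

I can't call the yeast resistant yet. This protein can come through purification and neutral dialysis still inhibited by calcium, even when assayed at pH 4. I need to premix it with equimolar EDTA and run EDTA by itself too, because chelation can inhibit fungi. My readout will be 100 × (1 − colonies with both / colonies with EDTA only). I don't know whether baker's yeast will respond, so I'll run the same pair on Candida albicans. A negative in baker's yeast means something only if that preparation kills Candida.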